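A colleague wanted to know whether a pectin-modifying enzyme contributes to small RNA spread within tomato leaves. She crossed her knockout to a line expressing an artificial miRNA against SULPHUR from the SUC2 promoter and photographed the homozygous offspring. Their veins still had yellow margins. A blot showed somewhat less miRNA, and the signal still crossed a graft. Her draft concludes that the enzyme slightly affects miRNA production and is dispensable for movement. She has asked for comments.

Yellow vein margins arise from two sources. Some miRNA spreads locally from companion cells, and some enters the phloem in older leaves, mainly through primary plasmodesmata, before unloading in younger ones. The second route can sustain both margins and graft transmission when secondary plasmodesmata are deficient. Her observations therefore leave the movement question open.

The essential revision is to repeat the cross with an epidermal source, using ATML1 or a tomato promoter verified to have the same specificity. Because the epidermis holds little chlorophyll, the blade will turn pale only if miRNA traverses the secondary channels leading to the mesophyll.

She should compare several single-locus lines and pick a fertile, clearly bleached one with green veins, avoiding severe stunting. Support for this approach is modest and comes from Arabidopsis, so validation matters. Tagged P19 expressed in mesophyll should capture incoming duplexes and reduce bleaching, and a version unable to bind them should fail to do so. She can then compare the chlorotic fraction of total leaf area in knockout and parent. Even partial regreening would be informative, given that related enzymes may compensate.

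The fainter blot also needs another look, because reduced abundance and reduced mobility can coexist. She should divide mesophyll miRNA by epidermal miRNA in both genotypes, preferably with hemizygous reporter plants as a dosage control. A smaller quotient in the knockout would favour a movement defect.

To finish, she needs to show unchanged AGO1 loading and, ideally, parental target mRNA levels in isolated epidermis with higher levels in whole leaves. Less miRNA in mesophyll P19 immunoprecipitates, normalised to mir159, would demonstrate reduced arrival. Carboxyfluorescein transfer from the upper to the lower surface, together with plasmodesmal counts between layers, would reveal whether connectivity in general has suffered. Until then, the word "dispensable" should come out of the draft.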